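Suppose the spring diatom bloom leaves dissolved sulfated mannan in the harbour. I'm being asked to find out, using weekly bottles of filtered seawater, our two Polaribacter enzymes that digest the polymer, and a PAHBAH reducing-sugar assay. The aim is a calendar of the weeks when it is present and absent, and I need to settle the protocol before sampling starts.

I can't equate no product with absence. Such enzymes can fail in raw Conticribra weissflogii medium, going by anecdote alone, and it isn't known whether seawater does the same. With the cause unresolved, I'll use anion exchange to both concentrate mannan and remove other anionic glycans. I'll try that diatom's 1.35–2.5 M NaCl window, verify it with pure mannan, and desalt. Each week I'll compare the gain from a mannan spike in sample and buffer, and check sensitivity with a dilution series. Blank weeks passing both get "not detected" and a limit. I'll mark other blanks inconclusive and redo them.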